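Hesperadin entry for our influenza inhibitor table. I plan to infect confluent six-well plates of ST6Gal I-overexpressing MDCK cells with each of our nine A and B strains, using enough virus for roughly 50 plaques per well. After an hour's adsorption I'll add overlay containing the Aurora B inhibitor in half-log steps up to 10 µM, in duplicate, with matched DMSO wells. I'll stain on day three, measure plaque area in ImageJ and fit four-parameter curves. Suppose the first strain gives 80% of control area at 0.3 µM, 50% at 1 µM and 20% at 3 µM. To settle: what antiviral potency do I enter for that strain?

My first thought is that an Aurora B inhibitor could shrink plaques by harming the cells that make the virus. Hesperadin disrupts mitosis well below 1 µM, so I can't dismiss that on concentration alone. But these monolayers are confluent and largely contact-inhibited, and influenza doesn't need dividing cells. To explain a halving of plaque area, toxicity would have to impair much of the sheet at 1 µM. Over three days, I'd expect damage on that scale to show as thinning or patchy staining between plaques. Small plaques in an intact lawn fit an antiviral effect much better, although the target could still be a host kinase.

Next I check the numbers. The response crosses half of control at 1 µM and is nearly symmetrical on a log scale. Falling from 80% to 20% over a tenfold range implies a Hill slope of about 1.2, an ordinary curve without the cliff I might expect from a collapsing monolayer. The 10 µM wells should help anchor the lower plateau.

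I would enter an EC50 of about 1 µM for that strain, labelled as plaque-area reduction in ST6Gal I-overexpressing MDCK cells at day three, with the fitted confidence interval. A selectivity index would need a separate CC50 from matched uninfected monolayers.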